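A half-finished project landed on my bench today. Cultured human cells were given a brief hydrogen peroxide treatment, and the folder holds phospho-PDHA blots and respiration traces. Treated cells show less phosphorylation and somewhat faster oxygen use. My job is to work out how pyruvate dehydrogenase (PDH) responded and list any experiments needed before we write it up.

The treatment is an oxidant, and that changes what the blot can tell me. Phosphorylation is a useful guide when redox state is steady. Here, reversible oxidation of DLAT, the E2 subunit, at cysteines 488, 586 and 618 can suppress PDH despite dephosphorylation. The faster oxygen use could come from glutamine. My working prediction is therefore inhibition.

My priority is to assay PDH itself, normalized to protein, in mitochondria isolated with phosphatase inhibitors. I will read every buffer label, since stray reductant could wipe out the effect. I will also fix cell density and harvest time, because a peroxide dose can be almost gone in thirty minutes.

Alongside that, I need to see the oxidation. I will cap free thiols with N-ethylmaleimide during lysis, reopen oxidized ones with DTT, and attach PEG-maleimide, removing leftover reagent at each stage. A DLAT blot should show up to three shifted bands that depend on DTT, so I need a control without it. My readout is shifted intensity over unshifted intensity within each lane.

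Next comes causation. If the kinase inhibitor dichloroacetate leaves the deficit intact, phosphorylation is an unlikely explanation. Recovery with Trolox would suggest oxidation, although it can lower phosphorylation too. Swapping in DLAT with all three cysteines changed to serine is most convincing, as single substitutions protect only partly. The triple mutant starts out more active, so I will judge each line against itself untreated.

Finally, I will give a five-to-ten-minute carbon-13 glucose pulse, take the ratio of labeled citrate to labeled pyruvate, and redo respiration with and without a glutaminase inhibitor.

Reports from other groups are mixed, and the mutant work rests on HEK293T cells. I will write "inhibited" only if our own assay shows it.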